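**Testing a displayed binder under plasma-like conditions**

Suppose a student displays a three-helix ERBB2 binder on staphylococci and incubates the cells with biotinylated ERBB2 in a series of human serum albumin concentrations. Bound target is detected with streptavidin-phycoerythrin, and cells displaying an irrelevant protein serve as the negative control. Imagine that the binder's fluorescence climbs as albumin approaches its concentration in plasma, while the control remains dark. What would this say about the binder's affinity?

The result would show that the protein still binds ERBB2, but it would not establish a change in affinity. In staphylococcal display with 10 nM biotinylated ERBB2 and this stain, concentrated albumin raises the signal of small helical proteins that keep binding, even unrelated ones that recognize different epitopes. The mechanism is unknown.

The dark control makes the increase look special to the candidate. However, the rise depends on target binding, so a protein that captures no target cannot reveal it, and subtracting that protein's signal cannot remove it. The experiment needs a control that does bind.

1. Choose as a reference an unrelated protein that binds ERBB2 but not albumin, and display it in the same host.
2. Stain the reference, the candidate and the non-binder side by side across the entire series, for example at 0, 75, 150, 300 and 600 µM albumin. Hold the ERBB2 concentration constant.
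3. Examine the controls before the candidate. If only the reference climbs, the no-competition baseline slopes upward. If the non-binder climbs too, suspect nonspecific staining. If the reference drops, suspect interference with the target or its detection. If neither moves, a flat baseline is reasonable.
4. Compare the candidate's curve with the reference curve. A shared rise indicates retained binding, without ruling out weak competition. A fall against a steady or rising reference suggests competition.
5. Present the curves together. Dividing one by the other is not a valid correction, since two binders need not gain signal in equal proportion.

If the reference also climbs, the student should write that the candidate retains ERBB2 binding in near-physiological albumin, and should reserve any claim of tighter binding until an independent method, such as surface plasmon resonance, confirms it.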